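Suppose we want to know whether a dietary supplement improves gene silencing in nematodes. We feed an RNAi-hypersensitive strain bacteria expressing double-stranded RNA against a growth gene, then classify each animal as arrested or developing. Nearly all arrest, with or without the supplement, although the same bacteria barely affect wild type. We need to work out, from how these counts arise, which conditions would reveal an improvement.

Assume an animal arrests when knockdown k exceeds a threshold T. Penetrance is then P(k(f) > T), where f is RNAi culture volume divided by total volume. The weak wild-type response suggests that k(1) barely exceeds T even in sensitive animals. If individuals are similar, a small reduction rescues nearly all of them, so halving f can overshoot.

Therefore test f = 1, 0.85, 0.75, 0.67 and 0.5, using density-matched vector bacteria. Because improvement raises penetrance, assay the supplement at the largest f giving roughly 5–20% untreated arrest. The threshold is an assumption, and this pilot checks the predicted steepness.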